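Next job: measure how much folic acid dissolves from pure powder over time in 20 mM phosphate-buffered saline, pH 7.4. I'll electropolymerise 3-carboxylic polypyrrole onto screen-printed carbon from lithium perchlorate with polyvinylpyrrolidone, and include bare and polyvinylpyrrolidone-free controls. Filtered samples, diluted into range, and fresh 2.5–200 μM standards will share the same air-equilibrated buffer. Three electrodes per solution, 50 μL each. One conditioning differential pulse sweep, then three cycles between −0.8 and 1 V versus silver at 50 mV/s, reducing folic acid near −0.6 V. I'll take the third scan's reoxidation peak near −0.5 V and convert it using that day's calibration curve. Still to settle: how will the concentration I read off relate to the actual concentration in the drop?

Let's start with what else reacts at these potentials. Air-equilibrated buffer holds roughly 250 μM oxygen, comparable to our top standard and a hundred times our lowest. It can add cathodic background, and may consume some reduced folic acid before we reoxidise it. But we read a baseline-subtracted anodic peak only seconds after reduction, and our standards have the same oxygen, drop volume and timing. To bias the result, oxygen would have to differ appreciably between samples and standards, and we have no reason to expect that. Its likely cost is poorer precision near 2.5 μM.

Next, we might wonder whether the earlier sweeps change what the third one sees. Each cycle takes 72 seconds, so over a few minutes diffusion reaches roughly half a millimetre into a drop a couple of millimetres deep. Only part of that time is spent reducing, and reoxidation returns some of the material. Adsorption and follow-up chemistry can make the third peak differ from the first, but our standards go through that same history. If the surface begins to saturate, the calibration curve will show it, and we follow that curve.

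Finally, dissolving folic acid releases protons, and its electrochemistry depends on pH. At 200 μM we add roughly 0.4 mM acid to 20 mM phosphate, shifting pH by only about 0.05. A concentrated dissolution vessel could acidify, but dilution into range with fresh buffer brings our measured drop back close to 7.4.

So the concentration we read should match the actual concentration in the drop, within calibration and electrode scatter, with the greatest relative uncertainty at the bottom of the range. We then multiply by the dilution factor to get the dissolved concentration at each sampling time.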